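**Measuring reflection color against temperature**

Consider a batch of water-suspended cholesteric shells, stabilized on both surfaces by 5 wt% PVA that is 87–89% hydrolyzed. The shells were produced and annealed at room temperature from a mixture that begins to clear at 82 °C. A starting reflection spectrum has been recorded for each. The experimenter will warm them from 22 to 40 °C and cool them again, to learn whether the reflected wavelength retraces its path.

The spectra arise from Bragg reflection by helices that tangential anchoring holds along the shell's radii. Partially hydrolyzed PVA disturbs that anchoring within a few kelvin of clearing, and can let shells burst on cooling from the isotropic phase. Programs that cross clearing therefore need at least 98% hydrolysis.

This program stops 42 K short, so the usual grade is the right choice. Keep the batch, let it equilibrate at each temperature, and record the same shells going up and coming down. Then plot both sets of band centers against temperature.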